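A poor peptide yield from stained tissue is easily misread as a shortage of protein. Yet washing the proteins before chemical treatment and digestion restores the yield, probably by removing interfering eosin dye. In general, material can seem absent or inactive when something carried with it obstructs the test.

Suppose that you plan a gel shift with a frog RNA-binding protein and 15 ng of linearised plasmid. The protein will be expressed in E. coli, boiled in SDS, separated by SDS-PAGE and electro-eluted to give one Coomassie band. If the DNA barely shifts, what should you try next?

One protein band says little about non-protein material, so match the cases.

| Part | Tissue | Gel shift |
|---|---|---|
| Carried along | Eosin, probably | Bacterial RNA |
| Obstructed step | Digestion, possibly | DNA binding |
| False verdict | Little protein | Little affinity |

Bacterial RNA can follow the protein through all these steps and mask DNA binding, probably by filling its binding surface. Unlike the dye, it calls for more than an ordinary wash.

- Pretreat one portion with RNases A and T1 for 30 minutes at 37°C, and mock-treat another.
- Titrate 0.1–0.8 µg of each, including protein-only and RNase-plus-DNA lanes.
- Confirm that the treated protein is soluble and RNA-free.
- If it isn't, try anion exchange or on-column 4–8 M urea washes with refolding.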